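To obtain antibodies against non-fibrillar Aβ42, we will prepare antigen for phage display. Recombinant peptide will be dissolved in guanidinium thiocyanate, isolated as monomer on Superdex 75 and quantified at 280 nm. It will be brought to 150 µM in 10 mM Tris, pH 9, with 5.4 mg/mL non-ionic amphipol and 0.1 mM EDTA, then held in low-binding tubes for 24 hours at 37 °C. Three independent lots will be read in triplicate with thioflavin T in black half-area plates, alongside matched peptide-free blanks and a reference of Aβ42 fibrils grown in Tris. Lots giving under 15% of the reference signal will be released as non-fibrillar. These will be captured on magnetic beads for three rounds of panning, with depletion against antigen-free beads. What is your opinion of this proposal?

Your peptide starts in a well-defined state, since guanidinium dissolves existing aggregates and gel filtration removes both seeds and denaturant. Aβ42 has only one tyrosine, but its absorbance is adequate at these concentrations. Low-binding tubes limit wall losses, and EDTA limits metal-driven aggregation. After 24 hours, however, the peptide could be monomer, amphipol-bound oligomer, amorphous aggregate or fibril. Alkaline pH and amphipol may well favour small species, but at 150 µM that needs demonstrating.

The release test depends on fibrils in your lots shining as brightly as those in the reference, which contains no amphipol. At 5.4 mg/mL, the polymer outweighs the peptide roughly eightfold. It could take up thioflavin T into its own particles or coat the fibril surfaces where the dye binds. Peptide-free blanks correct for added background, but cannot reveal suppressed signal. Reading at pH 9 could weaken the response further because the dye is less stable in alkali. A lot containing substantial fibril could therefore fall below 15%, and all three lots would share that error. Spiking in reference fibrils would expose some interference, although fibrils grown with amphipol might stain differently.

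Whatever passes then goes onto the beads, where even a minority of fibrils would offer repetitive surfaces that retain phage efficiently. Amphipol bound to the peptide will travel with it too. Depletion against antigen-free beads removes bead binders, but leaves clones that recognise the polymer unless those beads also carry it.

I think the preparation is reasonable, but there is a real risk of releasing fibrillar material as non-fibrillar, although I cannot predict how strong the interference will be. I would make two changes. First, base release on a dye-independent check, using negative-stain electron microscopy of the unspun lot together with peptide recovery in the soluble size-exclusion peaks. Second, include amphipol as a soluble competitor during depletion and panning, so that polymer binders are washed away. With those in place, I would be comfortable proceeding to selection.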